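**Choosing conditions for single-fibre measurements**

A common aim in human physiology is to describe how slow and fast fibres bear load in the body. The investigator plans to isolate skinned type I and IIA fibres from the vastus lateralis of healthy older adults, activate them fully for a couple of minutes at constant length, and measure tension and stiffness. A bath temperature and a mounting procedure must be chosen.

Cooling looks prudent, because IIA fibres can deteriorate under some warm protocols, but it alters both tension and kinetics. Prepared as follows, both types endure roughly three minutes of maximal isometric activation at 37°C, and about 95% yield usable records.

Clip the fibre at glutaraldehyde-fixed points 1–2 mm apart, with sarcomeres at 2.65 µm. Pre-activate at 15°C for 30 seconds (0.5 mM EGTA, pCa 8), then activate, relax and readjust length. Warm over 1–2 minutes to 37°C, re-zero force, and pre-activate and activate again. Measure the plateau and apply up to four 40-second sweeps (0.05% of length, 3–200 Hz). Discard fibres showing over 10% tension loss or poor fits.

The activating solution comprises 20 mM BES; 15 mM creatine phosphate with creatine kinase; 5 mM each of EGTA, ATP and phosphate; and 1 mM each of dithiothreitol and free magnesium (pCa 4.5, pH 7.0, ionic strength 175 mEq).

Because the decisive feature is uncertain, adopt the procedure whole, measure at 37°C and allow for modest losses of both types.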